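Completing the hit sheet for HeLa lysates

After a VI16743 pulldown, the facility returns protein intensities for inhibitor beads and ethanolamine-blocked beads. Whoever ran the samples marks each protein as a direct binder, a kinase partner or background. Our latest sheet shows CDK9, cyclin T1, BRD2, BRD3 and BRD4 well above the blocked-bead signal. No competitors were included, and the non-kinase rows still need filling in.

1. Mark BRD2, BRD3 and BRD4 as putative direct binders, leaving indirect capture open. Many unrelated kinase ligands, including VI16743, enrich them together, and bromodomain binding needs no obvious acetyl-lysine mimic.
2. Do not assign them to CDK9. These beads capture it regardless, and BRD2 and BRD3 lack BRD4's CDK9-recruiting motif.
3. Run separate dose series of BET and selective CDK9 inhibitors, since enrichment is not proof. Displacement by the first, with retention while the second removes CDK9, supports direct binding. Tracking CDK9 supports partnership.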